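## When a split essential protein comes back whole

Think of this whenever you grow cells that live on two plasmid-borne halves of an essential gene. Rich medium looks safe, since viability already demands both halves. But viability demands only the protein's function, which an intact copy also supplies.

In Saccharomyces cerevisiae living on two overlapping fragments of the mitochondrial import protein Tim44, full-length protein can reappear after one night in nonselective medium. The split strain grows more slowly than the full-length strain, so a routine overnight expansion could make its defects look milder than they are.

Mitochondria from log-phase cells kept in selective glucose medium at 30°C show no full-length protein by immunoblot. Selection is a likely reason for the difference, but not an established one, as medium richness, growth phase and sampling may also matter.

## Where the intact protein might come from

One possible explanation is that the plasmids recombine through their shared sequence and rebuild the gene. Selecting for both markers could then remove recombinants that drop the spare plasmid. Alternatively, a few cells with the intact gene, from contamination or carry-over of the original wild-type plasmid, may overgrow the slow strain.

## Select throughout, then blot

Select for both plasmids on every maintenance plate and in every culture, including the final overnight expansion. For split Tim44, copy the working conditions before varying them: selective glucose medium, 30°C and harvest in log phase.

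Immunoblot each preparation beside a full-length control, using antibodies that recognise both fragments and the intact protein. This check works whatever the source of the intact gene.

To settle whether selection makes the difference, divide each of several verified colonies between synthetic glucose media with and without selection. Blot the cultures after one night and after a few passages. A full-length band that consistently appears only without selection supports the precaution, while a band in both media means selection is not enough.

## Other splits and rich medium

Don't assume that this carries over to other genes, integrated constructs or splits with little growth cost. Check those first, and recheck after long passage even under selection.

Rich plates still reveal the split Tim44 growth defect in endpoint spot tests of two to three days, but don't propagate cells from them. Viability does suffice to keep a plasmid carrying the only intact copy of an essential gene.

When propagating a strain that lives on two overlapping halves, keep both selections on and discard any preparation showing full-length protein.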